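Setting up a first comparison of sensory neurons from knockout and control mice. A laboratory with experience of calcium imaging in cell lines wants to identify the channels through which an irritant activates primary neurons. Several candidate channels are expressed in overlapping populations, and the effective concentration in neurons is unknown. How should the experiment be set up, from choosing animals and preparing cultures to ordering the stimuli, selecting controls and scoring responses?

Start with a concentration-response pilot in wildtype neurons, then compare genotypes near the EC50 and near the maximum, since higher concentrations may recruit additional channels.

1. Use sex-matched littermates aged 6 to 12 weeks, initially four to six per genotype. Pair genotypes each day and work blind.
2. Dissociate the relevant ganglia with collagenase and dispase, plate on poly-D-lysine and laminin, and image at 16 to 24 hours. Keep NGF constant or omit it, as it alters sensitivity.
3. Load 2 to 5 µM Fura-2 AM for 30 to 45 minutes, then wash for 20.
4. Pilot half-log steps around your cell line values, using separate coverslips to avoid desensitisation.
5. Record baseline, vehicle and irritant, followed by reference agonists, such as 100 µM menthol, 50 µM AITC and 1 µM capsaicin, and finally 50 mM KCl. Wash for three to five minutes between stimuli.
6. Include vehicle-only runs to measure spontaneous activity and cross-desensitisation, and calcium-free runs to test for store release.
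7. Predefine a response, for example a ratio 20% above baseline. Report amplitudes and percentages of viable neurons, aiming for 150 or more per mouse and treating the mouse as the replicate.

Overlapping channels can mask a single knockout, so test residual responses with selective antagonists or double knockouts. A knockout can also overstate a channel's role: deleting TRPV1 can weaken TRPA1 responses even when high-dose AITC still works. This varies between agonists and labs, so check each knockout against acute block in wildtypes before assigning a channel. If mice are scarce, screen antagonists in wildtypes first.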